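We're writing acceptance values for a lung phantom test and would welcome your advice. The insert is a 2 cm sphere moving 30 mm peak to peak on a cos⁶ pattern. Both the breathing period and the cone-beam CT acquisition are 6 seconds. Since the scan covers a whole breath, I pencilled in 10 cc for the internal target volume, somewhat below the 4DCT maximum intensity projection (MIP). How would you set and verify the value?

Positions that a target crosses briefly are recorded from only a few angles, so they reconstruct as weak, distorted streaks even when the scan covers a whole breath. For your sphere and waveform, the effect sets in sharply. The contour matches the MIP up to 10 mm amplitude, but from 15 mm little survives beyond the exhale position.

1. Halve your travel to get the amplitude, A = 15 mm.
2. Calculate the static volume, V = πd³/6 = 4.2 cc, and the full envelope, V + πd²A/2 = 13.6 cc.
3. Predict 1.2V, about 5 cc or roughly 40% of the MIP. Your pencilled value is twice that.
4. Contour at −600 HU, then delete artifacts using a fixed lung window.
5. Align on the phantom body and compare with a 60-second scan, which should come within about 1 cc of the MIP.

The small contour may look reassuringly solid, but never accept it as the extent of motion. The threshold is known for only one scanner model, so check neighboring amplitudes on yours.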